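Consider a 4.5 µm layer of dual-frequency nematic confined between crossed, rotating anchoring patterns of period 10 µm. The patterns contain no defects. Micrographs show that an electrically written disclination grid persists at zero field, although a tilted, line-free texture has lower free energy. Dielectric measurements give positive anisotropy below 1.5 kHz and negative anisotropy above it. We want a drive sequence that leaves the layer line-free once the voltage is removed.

Because the grid persists despite its higher energy, a barrier must protect it. Erasure requires crossing that barrier.

The orientation-dependent electric energy density is −½ε₀Δε(n·E)², where n is the director, E the rms field and Δε the dielectric anisotropy. At low frequency, Δε is positive, so vertical alignment is favored. However, the bulk can satisfy this term while the network's structure survives, allowing partial regrowth at zero field.

We therefore need a step that disrupts the lines. The formula suggests nothing happens at Δε = 0, yet driving near there produces strong director fluctuations that break up the network. This ingredient comes from qualitative observation, and its cause is unsettled.

Dielectric heating, roughly proportional to frequency times voltage squared, raises the crossover. A fixed frequency can thus miss it, whereas a sweep can bracket it. Sweeping downward also finishes where the field favors upright alignment.

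The sequence follows. Sweep from 4.5 kHz to 800 Hz at about 8 Vrms over tens of seconds, more slowly if lines survive. Hold until the layer is mostly vertical and line-free, then switch off. Verify over repeated cycles by inspecting the relaxed layer with and without polarizers.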